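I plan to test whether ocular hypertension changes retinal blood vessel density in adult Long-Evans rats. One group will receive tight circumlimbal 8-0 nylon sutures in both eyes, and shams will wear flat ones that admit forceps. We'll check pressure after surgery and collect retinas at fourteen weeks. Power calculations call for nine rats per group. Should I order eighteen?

Your calculation assumes that controls stay healthy while carrying nearly the whole intervention. When a shared procedure moves the outcome as the treatment does, less difference remains to detect. In optogenetics, light delivered around a maze test can erase novelty preference even in mice lacking the light-sensitive protein, possibly by distraction, leaving no deficit to find.

For you, the shared procedure is the retained loop. If it raises sham pressure, you could wrongly conclude that vessels tolerate hypertension. And it can: a flat suture that admits forceps and causes no initial spike often doubles pressure within three to five weeks, even in fully grown eyes. It appears to tighten, though nobody knows why.

Tie shams very loosely, confirming visible gaps above the conjunctiva after the final throw. Measure pressure weekly, awake and at a fixed hour. Specify now that 80% of sham readings must be below 20 mmHg, checking that cutoff against your baselines. Some loose loops also fail, perhaps a quarter on thin evidence, and fellow eyes behave alike, so order at least twelve rats for the sham group.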